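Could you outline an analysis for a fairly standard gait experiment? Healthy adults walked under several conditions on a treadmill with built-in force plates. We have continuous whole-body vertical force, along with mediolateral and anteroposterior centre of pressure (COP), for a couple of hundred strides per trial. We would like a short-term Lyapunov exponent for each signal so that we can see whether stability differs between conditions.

Your three signals come from the same footsteps, but their divergence curves run on different timescales. The early surge is over by about 0.5–0.75 stride for vertical force and 1.5–2 strides for mediolateral COP. Anteroposterior COP continues longer, with no established endpoint. Estimating these times from waveform period can put you early by about twofold for the first two and fourfold or more for the third. Any single step or stride window thus measures a different stretch of each curve, so define the window by magnitude.

First, trim all trials to one stride count, say 150. Leave them unfiltered and interpolate by spline to 200 samples per stride.

Next, reconstruct a state space for each signal. Its delay comes from the first minimum of its mutual information, and its dimension from false nearest neighbours, which typically suggest five.

For every state, locate the closest one in a different cycle. Follow the pairs forward and calculate y(t) = mean[ln distance(t)], with t in strides. Plot far enough to see a plateau, giving anteroposterior COP the most room.

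Now measure the total rise, R = max(y) − y(0). Begin a straight-line fit when y first passes y(0) + 0.1R and end it when y first passes y(0) + 0.9R. Its gradient is your exponent. Measuring from y(0) matters because changing units shifts the entire log curve.

View the fits on the curves to make sure they cover the surge. The timings above rest on limited visual evidence, and a curve whose height comes mainly from a prolonged gradual ascent should not be fitted this way.

Finally, compare conditions, testing walking speed as a covariate, and repeat with slightly different cutoffs and curve lengths. This approach gives consistent coverage, though it has not been shown to be more reliable. Supply ordinary step or stride slopes too when citing earlier values.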